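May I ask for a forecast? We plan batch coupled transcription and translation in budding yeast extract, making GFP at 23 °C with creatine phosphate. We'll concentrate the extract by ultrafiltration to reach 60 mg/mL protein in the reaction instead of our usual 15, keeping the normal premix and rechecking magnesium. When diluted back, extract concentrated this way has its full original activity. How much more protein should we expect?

Damage during ultrafiltration would be most people's first concern, but full activity after dilution answers that. I'm less comfortable with forecasting from a formula tuned at a quarter of your intended concentration. The amounts in such a formula were selected in one another's company, and when one changes greatly, the best values of the rest may change too. More of the active material then needn't mean more product.

Your extract goes up while your nucleoside triphosphates (NTPs) stay put. In batch E. coli reactions, that combination can lose most of the yield, and magnesium doesn't repair it at high extract levels. Nucleotide consumption and ATP's ability to keep proteins soluble may both contribute. Neither is established, and I can't promise the same direction or size in yeast. Still, I suspect that you could get less protein than now, and abandon concentrated extract without having given it suitable conditions.

What E. coli teaches is that the NTP optimum rises with extract concentration: doubling or tripling NTPs restores much of the loss, although high levels inhibit ordinary reactions. Check this before budgeting for any gain. Supply NTPs separately at one, two and three times your normal level, at both 15 and 60 mg/mL, and extend toward sixfold if yield keeps improving. Retune magnesium at the best level and repeat on another day. If yeast follows the pattern, the concentrated reaction should peak at higher NTPs and climb back toward your present yield.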